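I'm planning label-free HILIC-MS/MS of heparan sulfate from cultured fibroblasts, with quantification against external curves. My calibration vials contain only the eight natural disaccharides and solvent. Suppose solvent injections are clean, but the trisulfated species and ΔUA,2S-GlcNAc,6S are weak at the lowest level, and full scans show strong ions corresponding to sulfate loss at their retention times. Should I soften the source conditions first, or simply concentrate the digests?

Soften the source first. When a structural analogue is added as internal standard, ΔUA,2S-GlcNAc,6S can become unmeasurable unusually early, probably from background supplied by that standard. Your vials contain no such addition, so there is no spike to contribute signal and no spiked blank to run. Clean solvent injections also argue against carry-over or contamination.

That leaves the ordinary suspects, and desulfated ions eluting with their parents point to sulfate loss in the source. Concentrating the digests might enlarge the peaks, but you would still be wasting ions and would load more matrix as well.

Using a mid-range standard, lower the cone voltage or its equivalent in steps. Follow both the intact precursor's intensity and its ratio to the desulfated ion, then adjust the source temperature if needed. Choose settings that preserve the intact ions without sacrificing the other disaccharides, and rerun the external curves with your usual solvent blanks. If the lowest level you need is now measurable, go ahead with the fibroblast digests as they are.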